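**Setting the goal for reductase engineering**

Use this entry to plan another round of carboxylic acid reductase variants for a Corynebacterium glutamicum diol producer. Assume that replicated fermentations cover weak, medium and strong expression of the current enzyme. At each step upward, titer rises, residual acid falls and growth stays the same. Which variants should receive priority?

A hasty shortlist favoring slow variants would waste vessels here.

1. Read the expression series first. Slow reductases deserve priority when lowering activity improves fermenter production, an advantage that flasks can conceal. Here lowering it costs product and gains no growth.
2. Treat reductase activity as limiting, because each increase converts more acid into diol.
3. Rank candidates by kcat/Km and flask conversion as usual, since your fermenter comparison already favors speed.
4. Advance the fastest good producers, and confirm the winner in fed-batch.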